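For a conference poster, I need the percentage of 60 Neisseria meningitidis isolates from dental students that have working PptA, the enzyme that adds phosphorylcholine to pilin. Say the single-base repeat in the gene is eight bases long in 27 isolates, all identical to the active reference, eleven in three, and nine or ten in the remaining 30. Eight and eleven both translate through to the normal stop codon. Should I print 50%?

Two in-frame repeat lengths behave differently in meningococcal PptA: eight bases gives phosphorylcholine on pilin, while eleven gives none that is detectable. Reaching the normal stop codon is therefore not enough to earn an ON call, and your 50% includes three isolates that belong with the inactive ones. Count those three as OFF alongside the 30 frameshifted isolates, which leaves the 27 reference matches as ON. Divide 27 by 60 and print 45% as the predicted active share, noting that eleven was scored OFF.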